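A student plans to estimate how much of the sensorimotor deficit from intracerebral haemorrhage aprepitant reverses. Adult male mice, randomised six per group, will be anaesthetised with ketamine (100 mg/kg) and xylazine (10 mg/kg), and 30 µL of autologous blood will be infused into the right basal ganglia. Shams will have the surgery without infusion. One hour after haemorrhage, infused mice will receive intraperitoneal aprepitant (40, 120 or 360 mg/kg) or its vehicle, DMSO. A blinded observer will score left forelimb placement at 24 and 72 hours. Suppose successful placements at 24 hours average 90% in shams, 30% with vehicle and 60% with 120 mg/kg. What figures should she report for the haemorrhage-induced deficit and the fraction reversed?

Your calculation uses shams as the healthy baseline, and they receive no DMSO, so the gap between sham and vehicle includes any solvent effect. DMSO can cause malaise or modest neuroprotection, depending on dose. At a tolerated volume, though, its effect on placement a day later should be small beside that of a basal ganglia haematoma. Even if it lowered sham scores by ten points, the fraction reversed would move only from 50% to 60%. The comparison of drug with vehicle is already matched for solvent, given equal volumes.

Aprepitant might also slow ketamine clearance through CYP3A inhibition. However, this anaesthetic normally wears off within a few hours, so the delay would have to be severalfold to leave mice sedated at 24 hours, which is unlikely. The shams' 90% also shows little residual effect of surgery and anaesthesia themselves.

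Report a haemorrhage-induced deficit of 60 percentage points (90 minus 30). Aprepitant at 120 mg/kg improves placement by 30 points over vehicle (60 minus 30), so it reverses 30/60, or 50%, of the deficit at 24 hours, leaving treated mice 30 points below shams.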